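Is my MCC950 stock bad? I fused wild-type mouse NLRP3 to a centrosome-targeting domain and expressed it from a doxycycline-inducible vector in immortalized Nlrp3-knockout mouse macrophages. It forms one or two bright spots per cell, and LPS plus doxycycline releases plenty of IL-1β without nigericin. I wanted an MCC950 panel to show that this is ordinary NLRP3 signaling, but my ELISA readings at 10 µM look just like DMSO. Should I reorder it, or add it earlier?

Titrate inhibitors with other mechanisms beside your current stock. MCC950 holds the NACHT domain closed, and a scaffold that clusters NLRP3 into trigger-free activity probably loosens that state. A wild-type sequence can therefore resist good drug, even when you dose before expression.

Try oridonin at 0.5–2.5 µM, RRx-001 at 0.1–0.5 µM, CY-09 at 1.5–6 µM and G5 at 0.3–1.25 µM. Add each 30 minutes before LPS and doxycycline, harvest about 11 hours later, and plot IL-1β as 100 × treated/vehicle for that construct. Expect these curves to fall while MCC950 stays flat.

Check your stock on nigericin-stimulated wild-type NLRP3 and on R258W, which needs no trigger but remains sensitive. Only trust doses that spare a trimerized pyrin domain, since that control has no NACHT domain to inhibit. Also make a Walker A mutant of your fusion to disable ATP binding.

If the other drugs work and that mutant is silent, your fusion still signals through NACHT. The loosening explanation is inferred from pharmacology on a few engineered mouse constructs, so these controls matter.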